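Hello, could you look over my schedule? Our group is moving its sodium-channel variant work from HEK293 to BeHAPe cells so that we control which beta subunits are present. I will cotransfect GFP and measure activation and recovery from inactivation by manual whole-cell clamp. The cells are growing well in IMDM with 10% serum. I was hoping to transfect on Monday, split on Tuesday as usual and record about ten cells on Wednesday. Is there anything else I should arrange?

Please postpone until you have conditioned medium. An ordinary split exposes BeHAPe cells to fresh medium and pipetting shear, both of which raise blebs that can make sealing impossible.

Let a spare flask become confluent and wait seven more days. Harvest its medium, filter at 0.22 µm and hold it at 4°C. Buy 10 µm nylon mesh too, since standard strainers let clumps through.

Then transfect on a Monday. On Tuesday evening, 24 hours later, take the cells off with Versene. Rinse and resuspend them in the conditioned medium, run them through the mesh at once, and keep any pipetting slow and brief. Seed them thinly, in that same medium, over plenty of 35 mm plastic dishes.

On Wednesday morning, bring out one dish at a time and choose smooth cells. You have around half an hour after adding bath solution, so ten cells could take ten dishes.

Some blebbing will remain. These are one group's observations, with no reported seal rate, so let your first Wednesday set your daily target.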